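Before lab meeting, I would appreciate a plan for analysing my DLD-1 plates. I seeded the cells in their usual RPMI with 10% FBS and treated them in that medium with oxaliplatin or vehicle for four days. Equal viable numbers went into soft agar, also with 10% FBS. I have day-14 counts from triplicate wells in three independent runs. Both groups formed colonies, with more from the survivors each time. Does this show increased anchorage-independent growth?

Most people would begin by comparing the survivors directly with the vehicle cells, and that is right for your experiment. The comparison can mislead when treatment takes place in reduced serum, because those days may suppress the control's colony formation even after transfer to full-serum agar. Your cells had 10% FBS from seeding onward, so your vehicle group already supplies the full-serum baseline. You need no extra arm.

Apply the same colony size cutoff to every well, and divide each count by the viable cells plated. Average the triplicates within each group and run. Then subtract vehicle efficiency from oxaliplatin efficiency for each run, giving three paired differences. Show all three with their mean and confidence interval. Treat the runs as your replicates, since wells from one suspension mainly reflect plating variation.

If the increase is clear relative to the variation between runs, report that oxaliplatin survivors have greater anchorage-independent colony-forming efficiency under these conditions. Since the vehicle cells also grew, describe it as an increase in an existing ability.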